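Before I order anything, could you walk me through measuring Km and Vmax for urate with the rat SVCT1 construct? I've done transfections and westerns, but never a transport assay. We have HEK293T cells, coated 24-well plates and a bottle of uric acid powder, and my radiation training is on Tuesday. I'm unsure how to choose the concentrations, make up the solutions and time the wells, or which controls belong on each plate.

Measure initial uptake of carbon-14 urate, subtracting empty-vector uptake at each concentration. Km may exceed urate's solubility at pH 7.4, so pilot first. You'll need tracer, scintillant, vials, CAPS buffer and a BCA kit. Confirm ordering arrangements on Tuesday.

Assay 48 hours after transfection in HEPES-buffered Krebs-Ringer. Make fresh 20 mM urate in 50 mM NaOH, dilute just before use and readjust to the assay pH. Try 25, 50, 100, 200, 400, 600 and 1,000 µM, including the contribution from about 0.1 µCi tracer per well. Discard hazy solutions.

Urate dissolves better at pH 10, which human and mouse SVCT1 tolerate in five-minute assays. Check rat by comparing 10 µM uptake at pH 7.4 and pH 10 (20 mM CAPS, matched sodium). If net uptake is similar and cells stay intact, run the whole curve at pH 10, adding 1,500 µM. Otherwise, stay at 7.4.

First test 1, 2, 5 and 10 minutes and choose a time in the linear range. Wash, preincubate at pH 7.4 for 10 minutes at 37°C, then replace with 250 µL dosing solution per well, staggering starts by 30 seconds. Stop with three ice-cold washes, lyse in 0.1 M NaOH, and split for counting and protein. Rehearse with buffer first.

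Each plate needs matched empty-vector wells, a zero-time blank and a sodium-free control using NMDG. Count some dosing solution to convert counts to pmol/min/mg.

Run triplicates on three days and fit Michaelis-Menten by nonlinear regression. State the pH, since both constants could shift with it. If the curve stays straight, report its slope as Vmax/Km.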